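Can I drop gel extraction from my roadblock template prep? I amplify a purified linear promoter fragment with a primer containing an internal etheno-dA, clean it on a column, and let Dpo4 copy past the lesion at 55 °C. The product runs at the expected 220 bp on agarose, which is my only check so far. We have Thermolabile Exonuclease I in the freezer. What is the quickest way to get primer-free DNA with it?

Get rid of Dpo4 and the dNTPs on a fresh column directly after bypass. Primers can slip through your earlier cleanup, so assume you have some. If you simply cool the reaction for digestion, they can form short paired stretches that Dpo4 extends. The resulting dimers are double-stranded, which protects them from Exonuclease I. Dpo4 tolerates heat, so a brief heat kill will not do.

Make the eluate 1X in ThermoPol buffer and add 0.5 µl exonuclease per 100 µl. Give it 4 minutes at 37 °C, park it on ice while the block warms, and inactivate for 1 minute at 80 °C. Finish with another column, using two washes and eluting in 10 mM Tris-HCl, pH 8.0.

You may skip the post-bypass column if denaturing PAGE with SYBR Gold shows no primer in your PCR product. Support for all this comes from one laboratory's observations, so check undigested and digested samples on native and denaturing gels. If a new short band appears, gel-purify that batch.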